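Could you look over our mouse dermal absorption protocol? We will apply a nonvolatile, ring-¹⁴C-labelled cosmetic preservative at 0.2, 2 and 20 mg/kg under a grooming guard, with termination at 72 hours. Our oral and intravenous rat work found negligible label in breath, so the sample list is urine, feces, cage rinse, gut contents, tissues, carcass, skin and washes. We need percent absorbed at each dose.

Add expired air to that list, above all at 0.2 mg/kg. Your rats cannot tell you whether mice oxidize the labelled carbon. At a low dermal dose, CO₂ can carry off around a quarter of what mice absorb, and your sum would miss it all. An oral mouse check could also understate the loss. The evidence is too narrow to supply a correction factor, so collect it directly.

1. Put each mouse, with its guard, in its own sealed, flow-through glass metabolism chamber.
2. Route outgoing air through four ice-cooled traps: two of isopropanol followed by two of 1 N sodium hydroxide.
3. Swap traps at 4, 8, 12, 24 and 48 hours, and finish at 72. Count them individually, shortening the intervals if label breaks through to the second of a pair.
4. Sum urine, rinse, feces, gut contents, tissues, carcass, CO₂ and exhaled volatiles. Report washed site skin separately.
5. Aim for 90–110% recovery, and compare any shortfall with the amount absorbed, since large washes can make a poor balance look acceptable.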